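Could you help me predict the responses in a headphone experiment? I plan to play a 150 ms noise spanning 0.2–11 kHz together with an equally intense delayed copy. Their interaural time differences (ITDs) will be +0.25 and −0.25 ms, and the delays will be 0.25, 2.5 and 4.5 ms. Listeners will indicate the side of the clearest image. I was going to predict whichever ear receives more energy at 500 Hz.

That frequency favors the lag in all three conditions, yet listeners mostly choose the lead at your longer delays. Calculate level differences across the whole spectrum. They consistently favor the lag only at 0.25 ms, which probably explains why it wins there.

For the longer delays, extract instantaneous ITDs in gammatone bands spanning 0.2–1.5 kHz. Emphasize rising envelopes, as listeners likely do, by multiplying the two ears' values of 1/(1+exp(−z)), where z is the standardized envelope slope. The weighted histogram's shift gives the direction.

Predict the lag at 0.25 ms and mostly the lead at 2.5 and 4.5 ms.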